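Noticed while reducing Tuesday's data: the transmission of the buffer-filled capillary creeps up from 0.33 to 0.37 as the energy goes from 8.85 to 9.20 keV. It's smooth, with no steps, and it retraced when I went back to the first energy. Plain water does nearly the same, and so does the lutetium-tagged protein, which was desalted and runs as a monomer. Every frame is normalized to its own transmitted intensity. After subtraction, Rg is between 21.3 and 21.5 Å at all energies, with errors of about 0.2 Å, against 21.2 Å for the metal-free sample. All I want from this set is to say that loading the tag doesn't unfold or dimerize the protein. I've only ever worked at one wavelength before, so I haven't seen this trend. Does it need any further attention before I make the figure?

No, that trend is normal, and you can make the figure. Away from an edge, the absorption coefficients of water and glass fall roughly as the inverse cube of energy. That predicts a rise from 0.33 to 0.37 over your range, just as you saw, and your normalization already accounts for it.

Your Rg values agree with the metal-free sample within error, whereas unfolding or dimerization would typically add several ångströms. I'd overlay the metal-free and loaded curves, using 8.85 keV because it is furthest below the lutetium edge, with a Guinier inset. A dimensionless Kratky panel will show directly that the protein stays compact.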